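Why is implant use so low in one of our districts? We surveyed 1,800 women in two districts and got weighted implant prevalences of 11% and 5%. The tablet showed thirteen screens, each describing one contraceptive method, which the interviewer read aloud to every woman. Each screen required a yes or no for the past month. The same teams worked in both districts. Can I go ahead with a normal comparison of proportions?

You can. The time to suspect omitted implants is when the figure rests on an open question, so that women have to bring up the method themselves. Naming each one can then uncover a lot of modern use, occasionally doubling implant and injectable reports. The gain varies by place, which could create a false gap between districts. Findings on this are inconsistent, so anyone using an open question should check by piloting prompts and recording both answers.

Your tablet already made interviewers describe implants to every woman and enter her answer. Whatever naming would recover is in your figures, so you have no reason to adjust them upward or repeat the interviews.

Declare your weights, strata and clusters in your survey software. In each district, divide the weighted number answering yes to implants by the weighted number of respondents. Report the six-point difference with a design-based 95% confidence interval, adding a Rao–Scott chi-square test if you need a p-value. Describe the outcome as self-reported use in the past month, and include the question wording.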